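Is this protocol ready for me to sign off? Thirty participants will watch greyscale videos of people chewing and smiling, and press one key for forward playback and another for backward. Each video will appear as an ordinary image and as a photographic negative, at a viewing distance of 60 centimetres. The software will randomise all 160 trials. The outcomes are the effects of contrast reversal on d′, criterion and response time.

The keys really mean "as in life" and "not as in life", and there is a second manipulation, visible at a glance, that sorts the stimuli the same way. If that one keeps jumping between levels, some of it probably ends up in the keypress. The jumps may be distracting as well.

A negative looks unlifelike before it even moves. I suspect ordinary images would collect relatively more "forward" presses and negatives slower ones, and we would conclude that contrast polarity shapes expectations about facial movement when the sequence might be responsible.

I want one change first. Interleaving upright and inverted talking faces can bring about criterion and timing differences that seem to fade with blocking, though the sensitivity difference persists. Whether negatives behave like inverted faces is untested, but the precaution is cheap. We'll run 80 ordinary and 80 negative trials as separate blocks with a break between, fifteen participants in each order, and 40 trials per playback direction shuffled within each block. If anyone wants to keep the fully randomised version, it should be a randomly assigned second arm, so we can test whether the polarity effects depend on design.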